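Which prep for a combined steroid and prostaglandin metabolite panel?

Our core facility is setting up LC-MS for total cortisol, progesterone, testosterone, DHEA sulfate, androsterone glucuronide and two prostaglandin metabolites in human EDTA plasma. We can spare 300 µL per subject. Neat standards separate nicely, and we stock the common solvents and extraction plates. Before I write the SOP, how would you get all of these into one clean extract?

**Accepted answer**

The standard move is to add phosphoric acid to disrupt protein binding and then clean up, but acidifying this way can actually reduce recovery for such a panel. Plain precipitation risks losing bound analytes in the pellet, while SPE alone can let through enough protein to foul your column.

What helps is cutting up the protein before you precipitate it. Once your internal standards are mixed in, add 6 µL of proteinase K at 20 mg/mL and 6 µL of CaCl2 at 0.25 M. Leave out the acid and give it 15 minutes on a fast shaker at 37 °C.

Next, shake it cold with 150 µL of 0.1 M ZnSO4 and 300 µL of methanol, and spin for 10 minutes at 3,200 × g. Mixing 450 µL of supernatant with 270 µL of water gives about 25% methanol, ready for conditioned HLB. After water and 5% acetonitrile washes, collect in acetonitrile.

The evidence is slim, so try your own plasma with and without enzyme and look at raw areas. Any parent prostaglandins you add later will need stability checks at 37 °C.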